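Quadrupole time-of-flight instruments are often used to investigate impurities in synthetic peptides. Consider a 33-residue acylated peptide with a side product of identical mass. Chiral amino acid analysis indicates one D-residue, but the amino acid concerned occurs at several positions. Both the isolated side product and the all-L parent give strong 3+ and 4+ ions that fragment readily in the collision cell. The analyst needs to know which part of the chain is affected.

Inversion leaves fragment masses unchanged, so its position must come from intensities, and these depend on precursor charge. The 3+ ion seems attractive because less mobile protons might preserve stereochemical differences. Yet it can give a complete ladder with no site information, while 4+ reveals the site.

Start with 4+. Evidence is limited to one lipidated peptide on one instrument, so first compare both charges using a known central epimer. Tune the collision voltage for contrast with the parent, since energy settings do not transfer directly between instruments.

Record about twenty spectra per sample under identical conditions. Match b and y ions within 10 ppm, keeping charges separate, and divide each intensity by the matched total. For each y²⁺ ion, subtract the parent's mean from the side product's and apply a t-test.

The strongest significant gain, at y(n), suggests residue 33 − n or 32 − n. Report about three residues around these. Independent parent runs should differ negligibly. Sites near either terminus may give no signal.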